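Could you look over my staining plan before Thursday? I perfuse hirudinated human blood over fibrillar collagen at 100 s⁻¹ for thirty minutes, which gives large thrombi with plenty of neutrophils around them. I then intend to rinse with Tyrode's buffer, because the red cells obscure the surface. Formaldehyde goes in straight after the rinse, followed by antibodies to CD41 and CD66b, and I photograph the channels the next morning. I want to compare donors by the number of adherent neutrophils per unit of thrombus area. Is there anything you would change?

Go ahead with the rinse and stain as you planned. Replacing blood with buffer causes trouble when you want to track living neutrophils around thrombi, because they slow down and lose their upstream preference. That measurement has to be made with whole blood still flowing. Your cells spend their thirty minutes in flowing blood and are then fixed, so you are counting what has already accumulated, and washing is appropriate.

1. Rinse at the perfusion flow rate, with calcium and magnesium in the buffer, just long enough to clear the red cells. Keep bubbles out, since they can strip the surface.
2. Fix immediately, using the same rinse and fixation times for every donor.
3. Stain for CD41 and CD66b, and add a nuclear dye to help separate touching cells.
4. Photograph fields at preset distances from the inlet, because platelet deposition varies along a channel.
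5. Divide the neutrophil count by the CD41-positive area, and average the fields within each donor. Report count and area too, since either can move the ratio.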